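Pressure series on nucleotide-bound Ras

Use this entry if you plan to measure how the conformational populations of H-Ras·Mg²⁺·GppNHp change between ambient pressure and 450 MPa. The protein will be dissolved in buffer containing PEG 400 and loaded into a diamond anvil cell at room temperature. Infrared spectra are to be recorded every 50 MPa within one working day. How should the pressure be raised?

Most people would simply step upward, and that is right here.

1. Raise the pressure by 50 MPa at a time. Ras crystals in concentrated PEG lose diffraction on continuous compression past 300 MPa, which an overnight hold near 200 MPa prevents. Your protein is dissolved, so it has no lattice to lose.
2. Wait until the pressure and successive spectra are steady, because populations should be measured at equilibrium.
3. Record the spectrum and continue to 450 MPa. Normal equilibration is all a solution needs, so keep the one-day plan.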